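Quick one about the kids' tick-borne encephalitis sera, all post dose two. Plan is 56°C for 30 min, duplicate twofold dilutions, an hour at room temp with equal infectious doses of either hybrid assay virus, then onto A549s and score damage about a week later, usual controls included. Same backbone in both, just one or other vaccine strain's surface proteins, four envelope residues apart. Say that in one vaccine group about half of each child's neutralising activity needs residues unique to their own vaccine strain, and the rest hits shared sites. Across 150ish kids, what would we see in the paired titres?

Let's give a child 100 units of neutralising activity against the matched virus. The other virus sees only the 50 directed at shared sites, so we reach its endpoint with half as much dilution. A titre of 160 becomes about 80, which is one step in our series.

Now suppose we got the wrong answer with every control looking fine. One route is that a virus grows more slowly, leaves less damage and seems easier to neutralise. But we have the same backbone, matched infectious doses and about a week for any surviving virus to spread. The lag would have to leave breakthrough wells looking healthy even then. That is unlikely if the doses were set on A549s with the same readout, since that titration already counts only infections that become visible in time.

The other route is that equal infectious doses conceal differences in particle maturity or epitope exposure, making one stock more sensitive to antibody generally. Back-titration wouldn't show this. We would need a twofold bias to erase our effect, which is possible but not what we'd expect from such closely related viruses prepared alike. The other vaccine group gives us a useful check, because a general sensitivity difference should move their titres too.

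Finally, is one step too small to see? For one child it is within ordinary assay variation. But if paired differences have a standard deviation of roughly one step, 150 children give us a standard error of about 0.08 steps, so the average shift is easily resolved.

We should see geometric mean titres about twice as high against the virus matching that group's vaccine, with a rough 95% interval of 1.8 to 2.2. The pairs should correlate well, with a one-step difference commonest, some ties, some two-step gaps and a few reversals. Most children will still neutralise both viruses, with only weak responders falling below the cutoff against the mismatched one.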